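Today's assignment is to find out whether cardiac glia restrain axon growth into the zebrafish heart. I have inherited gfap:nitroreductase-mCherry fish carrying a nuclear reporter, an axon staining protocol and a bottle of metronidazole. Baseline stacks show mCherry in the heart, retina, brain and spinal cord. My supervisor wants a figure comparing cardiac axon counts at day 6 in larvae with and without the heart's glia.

I should deliver the metronidazole through the caudal vein and verify where cells die before counting axons. Soaking the larvae would also damage central glia, leaving me unable to attribute altered innervation to the cardiac ones.

Injection can deplete the heart without detectably dimming the retina. A roughly hundredfold dilution across the body does not rule that out, because venous blood reaches the heart before the dose disperses. Nor does entry into nervous tissue guarantee a lethal dose there. That explanation is plausible, though unmeasured.

My pilot will compare doses and single versus daily injections over days 3 to 5, remembering that cardiac glia appear around day 4. On day 6, I will subtract background and compute 1 − treated mean / vehicle mean for heart and retinal mCherry, keeping the lowest effective exposure.

Eight larvae per group is a start, but evidence for sparing is thin. I need enough for the retinal confidence interval to exclude unacceptable loss, plus direct brain imaging. Then I will count axons and check whether laser ablation of cardiac glia, against its own control, gives the same change.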